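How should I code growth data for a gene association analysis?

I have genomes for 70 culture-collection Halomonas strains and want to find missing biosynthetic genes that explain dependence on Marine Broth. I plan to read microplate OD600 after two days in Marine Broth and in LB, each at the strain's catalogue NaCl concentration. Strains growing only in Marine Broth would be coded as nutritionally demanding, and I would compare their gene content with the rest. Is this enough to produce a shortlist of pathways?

Fix the labels first, because many strains in your demanding group would have every nutrient they need in LB. About a fifth of Halomonas strains fail in LB at catalogue NaCl, chiefly Marine Broth strains listed at 5% or below. Roughly three quarters of these low-salt failures grow once NaCl is increased to 8%, with nothing else added. You would be searching for missing pathways in strains that only need more salt. Matching NaCl does not make the media equivalent, since total salinity, other sea salts, organic nutrients and pH can still differ.

Build the phenotype table this way.

1. Start every strain in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting the salt in any premix. Use 28 °C or 37 °C, whichever is closer to its recommendation.
2. Preculture in that medium, with the original medium alongside to show viability. Replace your two-day cutoff with 14 days from frozen stock, as about a fifth of strains show no overnight growth.
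3. Where growth is weak or absent, use LB with 20 g total NaCl per litre. The two recipes should accommodate about 95% of strains.
4. Confirm positives by passage into the same medium at OD600 0.05, using a matching blank. Enter both base medium and NaCl in the table.
5. For each double failure, wash cells from a single growing Marine Broth culture and inoculate Marine Broth and LB at catalogue, 2% and 8% NaCl. Watch for up to 14 days, since poor revival may have caused the negative.
6. Count growth in any LB as positive. Keep the others in Marine Broth and test sea salts, magnesium and pH separately.

Expect only a few strains to remain, probably too few for a useful association analysis. Assign a requirement only where adding that component restores growth, and confine your pathway search to those confirmed cases.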